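An RNA sequencing analyst naturally assumes that every gene's count grows in proportion to a sample's total reads. Many do not, so scaling by that total leaves trends that can make unrelated genes appear to vary together.

Virologists similarly trust a "universal" viral coat protein as a control for entry into cells. It fails in some lines, probably because its own route is blocked, so usable lines are discarded and other coats' scores inflated. Both references behave differently from how the correction assumes.

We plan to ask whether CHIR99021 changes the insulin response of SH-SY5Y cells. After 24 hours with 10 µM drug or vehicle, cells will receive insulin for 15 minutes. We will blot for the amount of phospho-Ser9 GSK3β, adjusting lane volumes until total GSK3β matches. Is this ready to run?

Not yet, because the lanes are balanced on the drug's target, and a standard that responds to treatment transfers its response to everything scaled by it. Like total reads or the control coat, total GSK3β is trusted untested. Here it falls, so treated lanes would be overloaded and the insulin response exaggerated.

At this dose and duration, CHIR99021 depletes GSK3β besides inhibiting it, which can raise phospho/total with no gain in phosphorylated protein.

1. Load equal total protein, and verify it with a membrane stain.
2. Normalise phospho-Ser9 and total GSK3β separately to that stain, with and without insulin.
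3. Confirm drug action by increased β-catenin, and accept lower GSK3β.
4. Report any ratio with both components.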